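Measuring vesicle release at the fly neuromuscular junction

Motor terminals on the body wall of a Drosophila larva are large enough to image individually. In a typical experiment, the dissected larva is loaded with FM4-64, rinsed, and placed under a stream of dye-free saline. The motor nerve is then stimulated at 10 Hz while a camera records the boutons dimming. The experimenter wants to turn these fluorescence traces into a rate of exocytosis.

Dimming reports fusion faithfully only when dye escapes before the membrane is retrieved. FM4-64 leaves membranes slowly, and a stream of saline removes only dissolved dye. Roughly, k(observed) = f × k(true), where f is the fraction lost per fusion. If half stays behind, exocytosis appears half as fast.

Therefore, add a β-cyclodextrin scavenger, Advasep-7 or Captisol, starting at about 1 mM. Keep it flowing through the wash, the baseline and, above all, every stimulus train. A scavenger wash alone lowers background but cannot capture dye exposed later.

End with exhaustive stimulation, subtract the residual fluorescence, and normalize to baseline. Calculate k = −(dF/dt)/F in successive windows, fitting a single exponential only if k holds steady.

This approach rests on hippocampal cultures, and results differ among laboratories, so verify it in larvae. Compare FM4-64 alone, FM4-64 with scavenger, and the faster-dissociating FM2-10 with scavenger. Agreement between the last two suggests that one fusion empties a vesicle. If FM2-10 remains faster, improve clearance before interpreting rates.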